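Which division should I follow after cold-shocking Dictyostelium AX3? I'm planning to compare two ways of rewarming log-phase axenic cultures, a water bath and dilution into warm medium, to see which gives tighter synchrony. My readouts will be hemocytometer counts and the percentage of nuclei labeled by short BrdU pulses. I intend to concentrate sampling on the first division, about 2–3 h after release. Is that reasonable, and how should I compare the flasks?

Yes, the first division is the right one to follow.

The choice becomes tricky when a cold-shock series serves as an expression reference for unsynchronized cells. Their cytokinesis markers are enriched for genes peaking at 5–7 h, before the second division, while their growth markers match about 3 h. You are counting cells and labeled nuclei in the released culture itself. Those measure division and DNA synthesis directly, without any matching of transcripts, and the first wave is where synchrony is strongest.

1. Split one log-phase culture into flasks for the two rewarming methods and an unchilled control. Give the treated flasks identical cold exposure, and arrange for equal cell densities after release.

2. Count each flask immediately after release, following any dilution, then every 30 minutes for about four hours or until the rise levels off. Mix well before sampling and record the medium's temperature.

3. At each time, pulse a fresh aliquot with BrdU, keeping concentration and duration constant, then fix and stain. Score nuclear signal only, because mitochondrial DNA also takes up label. Dictyostelium has little or no G1, so expect nuclear labeling close to the time of division.

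4. Calculate the fractional increase as (plateau count − starting count) / starting count. A value near 1 means roughly one doubling. For tightness, measure the time taken to go from a quarter to three quarters of that increase.

5. Plot the labeled percentage against time and compare peak heights and widths. The unchilled control should show steady growth and fairly constant labeling.

6. Repeat with independent cultures on different days, so you can judge the difference against ordinary variation.

Keep your sampling centered on 2–3 h, and choose the rewarming method that reproducibly gives the most nearly complete doubling in the shortest interval, backed by a sharp BrdU peak.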